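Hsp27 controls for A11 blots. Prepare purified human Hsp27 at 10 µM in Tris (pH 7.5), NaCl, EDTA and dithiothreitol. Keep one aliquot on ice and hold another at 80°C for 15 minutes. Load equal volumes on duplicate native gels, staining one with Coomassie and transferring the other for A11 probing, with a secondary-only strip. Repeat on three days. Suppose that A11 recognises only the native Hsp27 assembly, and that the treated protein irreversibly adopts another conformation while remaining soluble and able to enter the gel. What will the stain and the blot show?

Suppose you saw the A11 signal disappear, credited a conformational change, and were wrong despite good controls. One route would be backbone cleavage, since fragments can stay associated and look like intact protein on a native gel. To erase the signal, though, heating would have to cut most of the molecules. Tris becomes more acidic when hot, falling to roughly pH 6 at 80°C, but even susceptible bonds beside aspartate hydrolyse slowly there. Extensive cleavage generally needs stronger acid or far longer heating. With purified protein, EDTA present and only 15 minutes of exposure, I would expect traces at most, far too little to explain a blank lane.

The other step your controls cannot see is transfer, because Coomassie reports on the duplicate gel rather than the membrane. The heated form would have to transfer or bind far worse than the native form. Some difference is possible if its assembly size changes, but near-total selective loss is unlikely for the same polypeptide when it remains soluble and enters the gel. A reversible protein stain on the membrane would show this easily. Refolding on cooling and precipitation in the well are already excluded by your assumptions.

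You should therefore see Coomassie-stained protein in both lanes, in broadly similar total amounts. The heated sample may migrate differently or look more diffuse, since native mobility depends on shape, charge and assembly size. On the blot, the aliquot kept on ice will give an A11 signal at the position of the native assembly, probably as a broad band, while the heated aliquot will give little or none. The secondary-only strip should be blank, and the pattern should hold on all three days. You can reasonably read that as loss of a conformation-dependent epitope from protein that is still present.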